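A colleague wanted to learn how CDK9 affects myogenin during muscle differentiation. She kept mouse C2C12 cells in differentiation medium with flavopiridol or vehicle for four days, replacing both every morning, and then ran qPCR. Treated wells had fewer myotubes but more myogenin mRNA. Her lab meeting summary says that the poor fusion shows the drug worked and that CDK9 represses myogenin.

The summary assumes that day-four RNA reflects low kinase activity, which was never measured. Inhibition can wear off despite fresh drug, and a transcript can bounce back even under sustained inhibition. Poor fusion could be left over from the first day.

The essential repair is to add early harvests. She should take RNA and protein at about 3 and 6 hours, then daily, with vehicle wells each time. After blotting for phospho-Ser2, total polymerase II, CDK9 and a loading control, she should divide normalised phospho-Ser2 in treated wells by the matching vehicle value. Myogenin's response when that ratio first lies clearly below one indicates the direction, and a later flip may be rebound. Recovery of phosphorylation is not established in these cells, so she should watch whether the ratio approaches one, whether or not CDK9 rises. A knockdown verified at the protein level would then test the direction.

For now, her slide should say that prolonged treatment raises myogenin, possibly through compensation, and that kinase activity may have recovered.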